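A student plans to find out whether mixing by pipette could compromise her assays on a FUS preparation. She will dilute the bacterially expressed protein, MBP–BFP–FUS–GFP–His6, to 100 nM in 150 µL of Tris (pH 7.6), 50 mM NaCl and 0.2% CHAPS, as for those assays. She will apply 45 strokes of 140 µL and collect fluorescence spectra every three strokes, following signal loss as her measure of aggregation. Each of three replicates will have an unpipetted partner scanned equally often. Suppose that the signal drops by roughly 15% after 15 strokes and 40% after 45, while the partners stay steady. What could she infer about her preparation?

The unpipetted partners do useful work here. They experience the same illumination, time and container, so their steady signal rules out bleaching or spontaneous decay as the main explanation. The loss follows the pipetting.

You might wonder whether MBP or the fluorescent proteins, rather than FUS, make the construct sensitive. They could contribute, and that would matter for a claim about native FUS. However, she is asking about this fusion, at the concentration and in the buffer used for her assays. Even if the tags caused the entire loss, her preparation would still be affected by mixing.

The other question is whether lost fluorescence means aggregation. She has only about 2 µg of protein, so a 40% loss is roughly 0.9 µg, within reach of adsorption to a few square centimetres of plastic. CHAPS should reduce that, and coating a single tip should tend to level off. Her figures instead fit a steady loss of about 1% per stroke, since three successive 15% losses leave about 61%. That suits repeated damage at renewed interfaces, although it does not exclude deposition, particularly if she changes tips. Either route changes the protein available to her assay.

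She could infer that repeated pipetting of nearly the whole volume compromises this preparation under her assay conditions, with appreciable signal loss by 15 strokes. Aggregation is a reasonable explanation, though the percentages describe fluorescence lost and do not directly measure the fraction aggregated or establish a property of untagged FUS. She should mix with a few slow, bubble-free strokes in low-binding tips and keep that number constant. Three strokes would cost roughly 3%, which her first reading will check. If the mechanism matters, she can compare total, soluble and tip-bound protein on a gel.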